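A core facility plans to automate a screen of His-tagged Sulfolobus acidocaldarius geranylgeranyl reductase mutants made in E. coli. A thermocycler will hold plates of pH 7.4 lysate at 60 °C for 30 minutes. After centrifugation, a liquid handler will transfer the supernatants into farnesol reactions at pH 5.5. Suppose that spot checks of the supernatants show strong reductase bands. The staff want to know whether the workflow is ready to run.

**1. Do the strong bands validate the workflow?**

They do not, because they show solubility at pH 7.4. Heated preparations of this reductase largely precipitate at pH 5.5, and using a thermocycler and robot leaves that sequence of conditions unchanged. The evidence is only a passing observation, which staff can check by acidifying an aliquot, incubating it, spinning it and running both fractions on a gel.

**2. Would gentler heating solve the problem?**

That is unknown. Heat might damage the enzyme, or leftover host proteins and nucleic acids might precipitate in acid. Unheated metal-affinity purification, however, does give active enzyme without detectable precipitation at pH 5.5.

**3. What should the robot do?**

It should pass filtered, unheated lysate from each 1 mL culture through a 20 µL cobalt resin tip for five rounds, wash, and elute with 80 µL of 10 mM PBS, pH 7.4, containing 25 mM EDTA and 50 mM NaCl. Acidification comes afterwards. The facility should replace the thermocycler step with this routine before screening.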